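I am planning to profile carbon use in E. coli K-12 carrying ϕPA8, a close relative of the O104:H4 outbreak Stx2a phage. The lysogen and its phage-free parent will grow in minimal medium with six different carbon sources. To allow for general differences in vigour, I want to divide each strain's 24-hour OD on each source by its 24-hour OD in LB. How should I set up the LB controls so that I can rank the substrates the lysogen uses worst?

Best answer: Check the LB culture before dividing anything by it. Some K-12 lysogens of this phage group double as fast as their parent in plain LB, then lose turbidity early in stationary phase, finishing at about 10–30% of the parent's OD. Prophage induction and lysis are the likely cause, even with no inducer added. Such a denominator would inflate your lysogen's scores roughly three- to tenfold and could hide real defects.

1. Under suitable containment, grow both strains in triplicate in LB and on every carbon source, recording OD throughout the 24 hours. Save samples of the exponential starters and final cultures.
2. Compare each curve's end with its peak. Wherever the lysogen clearly falls and the parent does not, final OD is no measure of growth. Where it holds as well as the parent, treat that medium as free of the crash.
3. Boil 50 μL of each sample for 10 minutes and run qPCR for stx2a and gapA. Calculate ΔCt = Ct(stx2a) − Ct(gapA), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold change in phage copies per chromosome is 2^(−ΔΔCt). This is semi-quantitative, with no cutoff at which yield begins to suffer.
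4. Report falling OD with a thousands-fold rise as a crash with likely phage-driven lysis. If OD falls with little or no rise, use viable counts and microscopy to look for clumping or another kind of death.
5. Follow up metabolism where yield is low without a crash and the ratio is flat or fails to track the defect across media.

A crash in LB does not invalidate your other cultures. A lysogen of this kind can also yield poorly in minimal media, probably through a separate metabolic cost. Rank your substrates by lysogen yield divided by parent yield on the same source, using the crash-free curves, and leave LB out of the denominator.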